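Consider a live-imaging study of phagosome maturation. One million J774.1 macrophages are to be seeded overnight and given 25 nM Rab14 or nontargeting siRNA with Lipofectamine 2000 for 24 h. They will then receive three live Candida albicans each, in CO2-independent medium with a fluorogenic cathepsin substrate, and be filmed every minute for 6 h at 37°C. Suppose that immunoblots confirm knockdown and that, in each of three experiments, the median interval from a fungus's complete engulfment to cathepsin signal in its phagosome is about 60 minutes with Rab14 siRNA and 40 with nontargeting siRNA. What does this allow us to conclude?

Let's follow one fungus through to its number. First a macrophage has to reach and engulf it, and transfection could change the speed of either step. But our clock starts only at complete engulfment, so those delays fall outside the interval, and both groups receive the same lipid and RNA dose. Uptake could matter indirectly if knockdown cells swallowed fungi so much later that they had become substantially longer hyphae. We would need a large, consistent change in cargo to move the median by half, and nothing here suggests one. The films let us check by comparing fungi of similar size and uptake time.

Next the phagosome acquires proteases and acidifies, substrate reaches it, and cleaved product accumulates faster than it leaks away until we can see it. A delay could arise at several of these steps, so our number measures the onset of detectable activity without identifying which step slowed. Medium, substrate and imaging are shared, giving us little reason to expect a 20-minute technical offset, and one-minute frames resolve that gap easily.

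Finally, phagosomes that never light up are left out of the median. Six hours is long relative to these intervals, so few should be lost simply because filming ends. If knockdown produces more outright failures, omitting them would make us underestimate the defect.

We can conclude that Rab14 siRNA delays detectable cathepsin activity in Candida phagosomes by about 20 minutes after engulfment, supporting a role for Rab14 in timely maturation. An independent siRNA or a resistant rescue construct would secure the attribution to Rab14. Whether the delay improves fungal survival needs its own measurement.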